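Two bands, only a kilodalton or two apart, can appear when macrophage-like cells meet mycobacteria. Both are fragments of the cell-death protein gasdermin D, but only one matches the form that punctures membranes. Different antibodies agree in detecting both, and anyone who measures them together overstates activation.

Now take LC3B, a protein that runs faster on a gel once enzymes attach it to lipid. A soluble intermediate can run equally fast, so even a reaction that attaches nothing may show apparent product. In each example, the measurement adds up everything at one address and credits it to the expected occupant.

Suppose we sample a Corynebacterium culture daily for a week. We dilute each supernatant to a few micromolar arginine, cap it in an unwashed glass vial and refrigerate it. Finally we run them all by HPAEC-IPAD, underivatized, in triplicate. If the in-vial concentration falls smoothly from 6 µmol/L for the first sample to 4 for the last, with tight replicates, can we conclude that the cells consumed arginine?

Here, too, we have just one address, a retention time. Arginine is hardly held by this column, so other poorly held substances will be added to its account. Our replicates are like those agreeing antibodies, since each would include the same extra material. And the counterpart of the soluble intermediate is something from the vial, unidentified and probably released by its surface. The first sample has had the longest contact, so a constant concentration could look like a decline.

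We therefore can't conclude consumption. You might have expected glass to remove arginine, but unwashed glass gives a co-eluting peak that grows in storage. The rough figures, which vials from your supplier may not match, are 0.6 µmol/L fresh and 2.5 after a refrigerated week. That could explain our whole trend. Store pure water in the same vials on every sampling day and inject the series, looking for a peak that increases with age. Then repeat the culture with samples, standards and blanks in polypropylene, and see whether the decline survives.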